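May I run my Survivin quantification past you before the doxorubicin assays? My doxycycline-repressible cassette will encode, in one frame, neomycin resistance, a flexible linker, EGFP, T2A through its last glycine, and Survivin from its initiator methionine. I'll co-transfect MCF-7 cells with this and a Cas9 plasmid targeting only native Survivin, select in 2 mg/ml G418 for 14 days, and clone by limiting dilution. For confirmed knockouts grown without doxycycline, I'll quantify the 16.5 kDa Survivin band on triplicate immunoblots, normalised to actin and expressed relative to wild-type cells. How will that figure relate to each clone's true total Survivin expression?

The 16.5 kDa band represents total Survivin only if nearly all of it is released from the upstream protein. An intact T2A usually leaves only a modest fused fraction, but your junction matters here. Skipping occurs between the glycine and proline of the terminal NPGP motif, and that proline is essential. Ending T2A at its last glycine and continuing with Survivin's methionine gives NPGM, which should essentially abolish skipping.

You would therefore make one NeoR-linker-EGFP-T2A-Survivin protein of roughly 75 to 80 kDa. Your checks could all look fine, since the fusion can confer G418 resistance, fluoresce and respond to doxycycline, while the native locus is correctly disrupted and actin is even.

The fusion might also impair Survivin's dimerisation or mitotic function, particularly because its N-terminal region would carry a bulky extension. Since Survivin is needed for division, poor rescue could leave you with few true knockouts or favour clones retaining a functional allele. Viable knockouts would still not establish a normal doxorubicin response.

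As designed, your figure should be near zero in true knockouts and will grossly underestimate total Survivin, which will mostly run as the fusion. Restore the proline codon before transfecting, so the junction reads NPGP followed by Survivin, and confirm it by sequencing. The released protein will carry one extra N-terminal proline. Then probe a full-length membrane for Survivin and GFP to check that little fusion remains before relying on the small band.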